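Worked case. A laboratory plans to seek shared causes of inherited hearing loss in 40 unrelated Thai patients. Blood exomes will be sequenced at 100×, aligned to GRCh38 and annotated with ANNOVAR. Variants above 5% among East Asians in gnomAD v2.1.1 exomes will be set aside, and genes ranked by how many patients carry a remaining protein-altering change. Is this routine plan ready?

Solution. Insufficient depth is a familiar objection, but 100× is ample for most inherited coding variants. The weaker point is an inference from silence: a variant is considered uncommon whenever the reference fails to say otherwise. A large sample makes recorded frequencies precise, yet says nothing about entries that never reached the table.

Here a harmless, widespread insertion with no record would pass the filter. Because many patients would carry it, its gene could outrank a true deafness gene found in only two.

This failure is known in tumor-only exomes on GRCh38, where replacing v2.1.1 with v4.0 can increase coding and splice removals by about a quarter. The gaps probably reflect coordinate conversion and differences in calling, coverage and quality control. The hearing study uses the same lookup, which justifies suspicion, although the size of its problem must be measured.

The plan therefore needs amending so that absence is never taken as proof of rarity. Normalize the variants, and store "missing" separately from zero. Set aside those above 5% in any of current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Thai panel, exempting established deafness alleles such as GJB2 p.V37I, which exceeds that cutoff in East Asians. Run the same calls against the old release too, and divide the extra removals by variant type and by whether they were formerly missing or merely below the cutoff. Inspect quality flags and allele numbers where only one source supports removal. Before naming any gene, check its recurrent variants in unaffected local controls processed identically.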